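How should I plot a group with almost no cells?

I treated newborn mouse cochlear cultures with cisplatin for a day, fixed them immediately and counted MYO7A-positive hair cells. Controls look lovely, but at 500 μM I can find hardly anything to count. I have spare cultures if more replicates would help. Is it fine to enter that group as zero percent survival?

Don't enter zero yet, because those cells are probably still there. That exposure can nearly erase MYO7A staining in intact hair cells, most likely by blocking protein production. Counterstain with phalloidin and DAPI, then count every bundle or cuticular plate with an unfragmented hair cell nucleus underneath, whether or not MYO7A shows. Plot that number.

The evidence for this effect is modest, so check with your spares. Treat them identically, then allow 24 hours in plain medium before fixing. Staining should come back almost completely, without any new cells having formed.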